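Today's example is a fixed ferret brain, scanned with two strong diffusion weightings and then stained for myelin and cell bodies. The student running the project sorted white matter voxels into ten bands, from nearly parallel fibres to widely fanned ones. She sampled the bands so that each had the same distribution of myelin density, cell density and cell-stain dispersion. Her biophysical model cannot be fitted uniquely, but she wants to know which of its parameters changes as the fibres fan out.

The usual move is to regress the signal on fanning alone, and its weakness is that the slope absorbs anything that travels with fanning. Across white matter, that often means falling myelin density. Lower density shifts the spherical mean a little, which can be enough to make extra-axonal space look like the explanation. In such data, you need the stain metrics in one regression.

But look at how she chose her voxels. Every band has the same density distribution, and the same goes for the cell metrics. None of them can trend with fanning, so she can go ahead with the simple regression.

First, she summarises each shell by its mean, l=0, and its anisotropy, l=2. Second, she regresses those four numbers on centred myelin dispersion, keeping the intercept as her baseline. Third, she multiplies the slopes by the distance between dispersion's 0.1th and 99.9th percentiles. Call that Δy, and call its covariance over bootstrapped voxels C.

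Fourth, she draws around 20,000 parameter sets suitable for fixed tissue and nudges each parameter in turn, trading fractions in pairs so that they still total one. From these she learns how the signal derivative's mean μ and covariance Σ depend on baseline. Fifth, she evaluates Δy under a normal distribution with mean aμ and covariance a²Σ + C, integrates over the change size a in both directions, and normalises across candidates.

Finally, she plots the winning prediction against her measurement and calculates the chi-squared distance, because something always wins, even when nothing fits. The technique has not been widely validated, so that plot matters. If the effect is purely orientational, the shell means will stay level. Her stains say nothing about unmyelinated axons, and she should mention that when she reports her result.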